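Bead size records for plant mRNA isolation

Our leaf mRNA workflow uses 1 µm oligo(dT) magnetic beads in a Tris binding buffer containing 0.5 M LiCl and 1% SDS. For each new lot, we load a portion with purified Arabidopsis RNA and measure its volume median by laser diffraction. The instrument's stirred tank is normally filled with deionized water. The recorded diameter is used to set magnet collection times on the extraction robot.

1. Replace the tank water with binding buffer. Loaded beads can cluster to about 3–6 µm within minutes in stirred water, yet remain near 1.1 µm in this buffer despite its salt. An inflated diameter would make the collection times too short.
2. Use the loaded beads themselves. Plain carboxyl beads stay single in water and would hide the problem.
3. Probe-sonicate before measuring, because storage causes clumping even in buffer. For 0.4 L, apply about 50 kW/m³ for one minute. Calibrate in water, where power per volume equals density times specific heat capacity times heating rate.
4. Read the size at once and at five-minute intervals with stirring. Take the highest working concentration first, since it clusters fastest, and verify by microscopy.
5. Set collection times for single beads, which are the slowest to reach the magnet.
6. Check binding capacity and RNA integrity before reusing sonicated material, since size reveals neither.
7. Check leaf lysate, washes and eluent separately. These sizes are known for only one bead type, and dilute buffers may resemble water.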